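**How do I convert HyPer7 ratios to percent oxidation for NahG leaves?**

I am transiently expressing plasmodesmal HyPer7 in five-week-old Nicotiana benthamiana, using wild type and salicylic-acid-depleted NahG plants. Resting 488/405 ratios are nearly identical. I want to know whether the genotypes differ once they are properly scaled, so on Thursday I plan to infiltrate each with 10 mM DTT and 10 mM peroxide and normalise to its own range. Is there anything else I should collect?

**Best answer:** Add a mock infiltration for both genotypes, and read it alongside DTT at three minutes. In salicylic-acid-depleted leaves, DTT can push HyPer7 towards oxidation even though resting ratios look normal. Using that as zero would make NahG seem more reduced than it is. The evidence is narrow and the mechanism unproven, so check your own plants. If DTT isn't below mock, drop it.

For a replacement, co-express plasmodesmata-targeted ascorbate peroxidase (APX), and confirm that it lowers the ratio relative to NahG leaves without it. Use whichever single treatment reliably goes lowest as Rmin. Don't add DTT on top of APX, because the ratio can climb again.

Get Rmax from leaves without added APX at three minutes, checking for a plateau across 0.1–10 mM peroxide. Then compute 100 × (R − Rmin)/(Rmax − Rmin).

If nothing gives NahG a floor, use wild-type endpoints for both, keep leaf stage and settings matched, and write "wild-type-referenced" on the axis. If the maxima disagree, just divide by wild-type mock. Distrust any difference that appears only after scaling.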